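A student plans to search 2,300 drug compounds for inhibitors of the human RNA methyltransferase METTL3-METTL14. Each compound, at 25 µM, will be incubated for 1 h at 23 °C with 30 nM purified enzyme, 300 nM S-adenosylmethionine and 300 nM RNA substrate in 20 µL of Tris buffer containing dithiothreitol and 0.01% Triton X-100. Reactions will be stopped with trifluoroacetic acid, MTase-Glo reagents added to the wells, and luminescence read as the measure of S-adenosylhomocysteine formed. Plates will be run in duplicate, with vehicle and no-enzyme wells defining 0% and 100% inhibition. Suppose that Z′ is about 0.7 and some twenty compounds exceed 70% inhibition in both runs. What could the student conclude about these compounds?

Let's follow a well from mixing to reading and ask what else could make it dark. Triton discourages colloidal aggregates, and Tris is unremarkable here. The acid stops the methyltransferase but must then be buffered by the detection reagents. Since every well receives it, a Z′ of 0.7 says that step works. It doesn't remove the drug, however.

So we carry each compound, probably still at roughly 10 µM or more, into a second set of reactions. The kit converts S-adenosylhomocysteine to ADP, then to ATP, then to light. Blocking any step, or absorbing the light, looks just like inhibiting METTL3. Could that happen often enough to matter? Twenty hits is only 0.9% of the library, so interference by a few compounds per thousand would explain a substantial share. The kit's luciferase is engineered to resist inhibitors, but we also have nucleotide-handling enzymes upstream, and we have little reason to expect many true METTL3 inhibitors among existing drugs. Duplicates reproduce such interference faithfully, and neither control contains test compound.

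We should also look at the dithiothreitol and RNA. Dithiothreitol protects cysteines, but it can drive redox-cycling compounds to make peroxide. The RNA is present at only 300 nM against 25 µM drug, so cationic or intercalating compounds could tie it up. Either could reduce methylation without specific binding to the enzyme, and each could plausibly explain a few hits.

We can therefore conclude that about twenty compounds reproducibly lower the assay signal, but we cannot yet call them METTL3-METTL14 inhibitors. We should first add each to enzyme-free wells containing S-adenosylhomocysteine at the level the vehicle reactions produce, then apply the same acid and detection steps. Compounds that dim those wells interfere with detection. The survivors need dose-response curves, checks with catalase and extra RNA, and direct measurement of methylated RNA by mass spectrometry or radiolabel transfer.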